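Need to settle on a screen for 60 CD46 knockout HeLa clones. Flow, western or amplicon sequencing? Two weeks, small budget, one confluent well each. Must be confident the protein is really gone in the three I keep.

Use flow. CD46 is abundant on the HeLa surface, so one directly conjugated antibody can screen all 60 clones cheaply in a day.

Lift with EDTA, replate half of each well, and stain the rest in a 96-well plate with a viability dye. Include stained and unstained parental cells. Pick six to eight clones with a single peak at background, rejecting any with a positive shoulder, which suggests a mixed clone.

In week two, amplicon sequence only those, and keep three with frameshifts in every allele detected, remembering that HeLa may carry more than two copies. Confirm with an antibody against a different epitope, because exon skipping can leave a shortened protein that your first antibody misses. Do this by western or permeabilised flow, since surface staining misses any protein held inside the cell. Freeze the shortlist while you wait.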